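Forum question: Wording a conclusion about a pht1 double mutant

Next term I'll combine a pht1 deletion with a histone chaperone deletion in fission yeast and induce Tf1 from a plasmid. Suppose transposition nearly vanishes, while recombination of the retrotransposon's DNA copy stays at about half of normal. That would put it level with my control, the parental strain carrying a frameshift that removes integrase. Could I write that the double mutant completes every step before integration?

**Best answer:** That match wouldn't justify the sentence. Plasmid-expressed Tf1 in fission yeast keeps around two-thirds of its recombination when integrase is stable but catalytically dead. Your double mutant could equal the frameshift and still be below that level.

Assay it alongside the parent carrying wild-type, frameshift or active-site mutant Tf1. Keep the reporter identical, use at least three independent isolates each, and count recombinants per viable cell after four days of liquid induction. Both defective elements should transpose at background, with normal integrase levels in the active-site one. If that control is reliably higher, judge your strain against it, allowing for replicate scatter.

Blot for integrase and the structural protein Gag too. A twofold or greater loss of either is grounds to set the strain aside.

In hosts lacking pht1, recombination above the frameshift level requires integrase, but calling that effect noncatalytic would take both mutant elements tested in that host.

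If your double mutant passes the baseline and blots, describe it as consistent with an integration defect. If it scores low, measure the DNA copy before naming a step.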